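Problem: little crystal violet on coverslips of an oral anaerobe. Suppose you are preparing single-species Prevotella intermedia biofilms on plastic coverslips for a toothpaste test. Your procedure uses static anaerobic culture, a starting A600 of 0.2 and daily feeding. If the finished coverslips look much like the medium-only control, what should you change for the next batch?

Do not assume that the inoculum was too small. Porphyromonas gingivalis ATCC 33277, growing alone on Thermanox, can make a poorer biofilm or none at all from a heavier inoculum. Seeded at an A600 of just 0.01, it makes a readily stained one in three days, even with part of the medium replaced daily. The effect is not established for Prevotella, so check its response before moving the density in either direction.

From a single culture, prepare replicate coverslips at a final A600 of 0.01 and at your usual 0.2. Add a coverslip that receives only medium. Keep feeding and rinsing identical across the set, since differences in handling also change how much stays attached. Stain at your normal endpoint, subtract the medium-only value and compare the two groups. Read the result as attached biomass, living or dead, because the dye says nothing about growth in the liquid.

If the groups are similar, or 0.2 is darker, the test gives you no reason to seed more lightly. If 0.2 is clearly weaker, the effect applies to your culture, and 0.01 is the fix to try first.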